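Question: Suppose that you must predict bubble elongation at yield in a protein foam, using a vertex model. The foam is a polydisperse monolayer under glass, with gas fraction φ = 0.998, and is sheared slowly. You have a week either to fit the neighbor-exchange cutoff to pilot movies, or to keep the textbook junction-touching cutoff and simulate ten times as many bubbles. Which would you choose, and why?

Model answer: The textbook cutoff treats a local event as the end of a smooth progression. Yet gentle loading of the whole sets no speed limit on its parts. If they let go before the assumed endpoint, the model carries a bias that no increase in size removes.

Here the cutoff decides how far bubbles stretch before rearranging. In dense, confined emulsions, contacts can vanish abruptly while their flat part is about one junction width long, with or without adhesion, and the classical cutoff makes simulations yield too late. The cause is unknown and the evidence is narrow, so this is only a suspicion for foam. Should it carry over, the larger simulation would give a precise overestimate.

I would therefore spend the week testing the cutoff against movies. I would track flat length, junction width and junction center separation through many exchanges, marking where rapid collapse begins and varying both frame rate and shear rate. Next I would simulate several center separations ℓ = α√((1−φ)/ρ), where ρ is bubbles per area, matching the foam's polydispersity and strain amplitude. Scanning α from the classical 2 to about 6 keeps ℓ√ρ under the reliability limit of 0.3. I would select the value that reproduces the pilot's yield elongation, and check it against the imaged onset.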